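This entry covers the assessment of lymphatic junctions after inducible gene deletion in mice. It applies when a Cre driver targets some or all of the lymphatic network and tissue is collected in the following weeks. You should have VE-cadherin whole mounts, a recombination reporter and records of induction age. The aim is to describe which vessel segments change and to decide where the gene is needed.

Most people first score the targeted vessels and assume the rest are normal. However, severe collector damage can disorganize buttons in untargeted capillaries within two weeks, with no further insult.

1. Map the reporter at your induction age, and note which capillaries feed damaged collectors, because either deletion or drainage connections can put them at risk.
2. Above all, use matching segments from tamoxifen-treated control littermates, because spared mutant capillaries may be abnormal.
3. Identify segments by blind ends, valves and position, because mutant collectors can express LYVE1.
4. Score collectors as linear, thick or reticular, jagged, or discontinuous. Measure length, spacing and orientation for buttons, which are normally discontinuous. Summarize per mouse.
5. Check that abnormal capillaries are unrecombined, that collectors deteriorate first and that tracer drainage is impaired, because these findings support an indirect cause.
6. Require sparse or capillary-restricted deletion with healthy collectors before claiming cell autonomy, because pan-lymphatic deletion mixes both causes.

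The capillary evidence is limited to juvenile ear images, so verify the outcome in adults, other tissues and milder mutants.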